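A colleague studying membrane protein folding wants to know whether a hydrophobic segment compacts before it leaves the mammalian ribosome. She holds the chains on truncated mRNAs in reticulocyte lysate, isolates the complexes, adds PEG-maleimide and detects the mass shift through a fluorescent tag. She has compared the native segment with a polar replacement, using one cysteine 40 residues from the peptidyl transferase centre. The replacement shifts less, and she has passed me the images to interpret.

Residue 40 may well be outside the tunnel in both chains. Exposed cysteines reach a ceiling that can differ between constructs, so the polar chain could be more extended and still shift less. Fluorescent detection does nothing to remove that ambiguity.

I will ask her for single cysteines from 20 to 45 residues, five apart, in both constructs, going farther if either profile fails to flatten at both ends. After identical labelling, I will calculate shifted/(shifted + unshifted) from background-corrected signals and divide by each construct's own outer plateau. The interval where that ratio passes one half marks the edge of protection. Whichever chain has its edge at the higher residue number packs more chain into the tunnel.

I should not borrow cutoffs from a bacterial peptide for these ribosomes, so we need compact and extended references in her lysate. We also need to see protected sites gain label after RNase release. Until then, her images show only that position 40 is less accessible in the replacement.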